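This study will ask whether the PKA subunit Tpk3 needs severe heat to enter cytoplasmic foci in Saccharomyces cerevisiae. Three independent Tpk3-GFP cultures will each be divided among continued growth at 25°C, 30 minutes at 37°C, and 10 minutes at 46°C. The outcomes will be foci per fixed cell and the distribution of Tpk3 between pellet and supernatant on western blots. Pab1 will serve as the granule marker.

Sample preparation. Native pellets show Tpk3 enrichment at 46°C but none at 37°C, where fixed cells nevertheless contain foci and Pab1 is enriched. Crosslinking yields Tpk3 enrichment at 37°C. Every sample, including the 25°C control, will therefore be halved after treatment. One half will remain native. The other will receive formaldehyde to 1% (v/v), spend 1 hour in ice water, and be quenched with 0.1 M glycine before washing and lysis.

Quantification. Lysates will be cleared at 2,000 × g and pelleted at 10,000 × g (10 minutes each, 4°C). Each pellet-to-supernatant ratio will be compared with that of the identically prepared 25°C control. Pyk1 must remain soluble.

Interpretation. The native result will stand for 46°C, and both results will be reported for 37°C. A discrepancy could reflect either a fragile association or clustering caused by fixation. Stressed and control cells will therefore be imaged live at their treatment temperatures, then fixed and reimaged at identical settings. Recruitment at 37°C will be claimed only if stress induces foci in the living cells.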